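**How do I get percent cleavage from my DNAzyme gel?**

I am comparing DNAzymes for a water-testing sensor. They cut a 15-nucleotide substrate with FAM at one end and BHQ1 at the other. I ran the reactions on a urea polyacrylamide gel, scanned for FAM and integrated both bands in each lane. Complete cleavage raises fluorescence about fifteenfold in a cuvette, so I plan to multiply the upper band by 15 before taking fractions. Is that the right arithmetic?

**Best answer**

That multiplier could make good DNAzymes look nearly dead. BHQ1 can lose most of its quenching during denaturing electrophoresis, leaving uncut substrate more than half as bright per mole as product. If the true ratio in your gel were two, using 15 would turn 50% cleavage into about 12%.

Measure the multiplier in the gel itself. Load equal moles of intact and completely cut substrate beside your reactions, with no-DNAzyme and inactive-DNAzyme lanes to mark the uncut position. Scan before staining and subtract background. Divide the cut standard's intensity by the intact standard's to get f. The fraction cleaved is then P/(P + f × S), where P is the lower band and S is the upper band. Keep f even if it is small, because omitting it overstates cleavage somewhat.

Check that P + f × S is steady across equally loaded lanes. Chemical modification of BHQ1 is the probable cause, but this is unproven and the evidence on the effect's size is narrow, so rely on your own standards.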